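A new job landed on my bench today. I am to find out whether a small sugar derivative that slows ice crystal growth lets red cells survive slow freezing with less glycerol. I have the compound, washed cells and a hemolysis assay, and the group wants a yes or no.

My habit of keeping everything cold could produce a misleading no. With 110 mM β-PMP-Glc, 5–10 minutes at room temperature gives protection, whereas icing or immediate freezing leaves survival some 10–20 points under glycerol alone. That is only one compound's behavior, so I need to map mine. I will begin with ten warm minutes, then try 0, 5, 10 and 30 at both temperatures, judging each after thawing against matching glycerol tubes. I will titrate upward and downward too. Even halving a helpful dose can make it harmful, so I cannot count on partial protection.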